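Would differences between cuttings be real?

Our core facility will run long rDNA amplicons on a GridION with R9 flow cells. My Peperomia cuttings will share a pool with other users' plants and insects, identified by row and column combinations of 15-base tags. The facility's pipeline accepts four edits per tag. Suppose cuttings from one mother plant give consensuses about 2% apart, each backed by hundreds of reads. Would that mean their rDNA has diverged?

Have the reads reassigned with both tags required and only two edits allowed per tag, then rebuild the consensuses. Even with tags ten or more apart, four edits mixes samples and can leave about 2% error in plant consensuses, enough to account for your whole difference. Hundreds of reads won't protect you. At two edits, expect about a third as many reads and error near 0.2%.

Resequence any cutting left below 30 filtered reads, aiming for at least 100, and follow up only differences that clearly exceed the remaining error.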